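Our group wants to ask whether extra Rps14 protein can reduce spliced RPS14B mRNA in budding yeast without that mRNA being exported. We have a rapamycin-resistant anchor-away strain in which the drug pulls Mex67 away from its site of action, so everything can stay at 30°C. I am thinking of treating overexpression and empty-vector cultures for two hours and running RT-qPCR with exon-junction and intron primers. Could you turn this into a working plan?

Your first run should establish whether rapamycin leaves enough spliced RPS14B to repress. With mex67-5, stopping export depletes spliced RPL22B so that a functioning repressor appears to do nothing, and removing the nuclear nuclease Rrp6 uncovers the repression. Not every lab gets the same result, and the effect is not established for anchor-away, so let your controls choose the route.

First, assay empty-vector cells before treatment and after two hours, normalising to SCR1. Use a dilution series to find where the junction assay stops being reliable. If the treated control could fall severalfold and still be measured, keep your present strain.

Second, if it sits near that limit, try deleting RRP6 in the anchor-away background. Run the block with the deletion, the block alone and the deletion alone. Proceed only if the deletion lifts the blocked signal and a known repressor, such as Rps14, pushes it down again. If either result is missing, try a shorter treatment or another assay.

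Third, treat two hours as provisional. Collect empty-vector cells 15, 30, 60 and 120 minutes after adding the drug. Previously exported mRNA declines to about 2^(−t/h) of its starting amount, where h is its half-life and t is the time since export stopped, so allow for the drug taking time to act. Pick a point when that pool is small and the control is still comfortably measurable.

Fourth, report the junction and intron assays separately. Losing Rrp6 can change the RNA forms without extra Rps14, so their ratio is no substitute for spliced abundance. Convert cycle values to normalised linear amounts, S, and compute 1 − S(Rps14)/S(empty vector) for the same strain, temperature and treatment time. Compare this with repression before rapamycin.

Last, confirm by in situ hybridisation that RPS14B stays nuclear in your final strain. If it does and Rps14 still lowers it, report that repression works without export.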